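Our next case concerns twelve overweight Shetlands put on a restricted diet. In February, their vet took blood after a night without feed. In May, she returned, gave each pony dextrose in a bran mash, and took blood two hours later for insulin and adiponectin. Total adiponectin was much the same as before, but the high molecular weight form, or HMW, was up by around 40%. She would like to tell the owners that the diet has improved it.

Notice that only the May blood followed a dose of dextrose. Within two hours, that meal can raise HMW adiponectin by a fifth to a half while the total stays level, so she could see this whole pattern with a useless diet. Can she subtract a standard amount? No, because some ponies rise sharply and others don't rise at all. She should bleed them again under February's conditions and compare those values. When you run this test yourselves, withhold feed for at least three hours and fill the adiponectin tube before the bucket goes down.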